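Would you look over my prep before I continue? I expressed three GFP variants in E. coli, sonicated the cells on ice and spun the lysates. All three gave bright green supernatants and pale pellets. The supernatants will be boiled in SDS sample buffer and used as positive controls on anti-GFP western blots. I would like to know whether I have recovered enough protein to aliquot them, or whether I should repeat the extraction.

Keep these preps and carry on. Sonication causes trouble when a bright supernatant is used to judge or rank solubility, because it can disperse fluorescent aggregates into that fraction. For that question, you would use a mild detergent such as B-PER without sonication. Labs have had mixed results with that distinction, so you would check it by lysing split cultures both ways.

Your samples, however, are going to be boiled in SDS. You only need to recover the protein, and whether it was previously dissolved or in small aggregates makes no practical difference to a denatured blot control. Sonication is suitable, and your bright supernatants and pale pellets suggest that most of the fluorescent protein was recovered.

Mix each supernatant with reducing sample buffer and heat at 95 °C for five minutes. Blot a dilution series alongside empty-vector lysate, and confirm a band of the expected size for each variant. Choose a loading that gives a clear, unsaturated signal, work out how many blots that allows, and freeze single-use aliquots.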